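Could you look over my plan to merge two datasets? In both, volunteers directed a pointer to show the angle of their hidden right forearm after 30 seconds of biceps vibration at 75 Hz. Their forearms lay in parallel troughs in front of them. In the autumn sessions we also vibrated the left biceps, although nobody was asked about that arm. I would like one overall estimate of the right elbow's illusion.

Keep the datasets separate. With parallel forearms, vibrating the left biceps tends to shrink the right arm's extension illusion by 2–3°, about a fifth, even when people answer with a pointer. The brain probably compares the aligned arms, so pooling would underestimate the one-arm illusion.

If future sessions need both vibrators, swing the left forearm about 90° outward at the same elevation, which largely removes its influence. Evidence for these sizes is limited, so check them by comparing left vibration on and off in both postures within the same volunteers.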